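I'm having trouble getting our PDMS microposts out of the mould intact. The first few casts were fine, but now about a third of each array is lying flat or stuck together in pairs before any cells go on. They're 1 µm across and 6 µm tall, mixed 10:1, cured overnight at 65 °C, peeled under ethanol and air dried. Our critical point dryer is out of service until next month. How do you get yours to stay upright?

The likeliest cause is air drying, because the receding ethanol meniscus can easily pull posts this slender together. Until the dryer is back, keep them wet. Peel under ethanol, exchange through 70%, 50% and 25% ethanol into water and then PBS, and always leave liquid over the array. Move it between dishes in a small filled cap, since PDMS dewets almost instantly in water.

Because the first casts worked, the mould's release layer may also be wearing out, so the posts stretch during peeling. Clean the mould, plasma treat it briefly and apply fluorosilane vapour under vacuum for a few hours or overnight. If it is a PDMS negative, cast a fresh one from the master, especially if torn posts are blocking the holes.

Undercuring comes third and is worth suspecting if your curing agent or oven has changed. Curing at 110 °C for about 20 hours gives stiffer posts, provided the mould tolerates it, but you will need to recalibrate the spring constant.

To tell these apart, inspect a freshly peeled array while it is still submerged, then dry it and look again. Posts that fall only afterwards implicate drying. Posts already flattened along the peel direction, or missing, point to the mould, while a tacky offcut suggests poor curing. Try 30 to 60 seconds of bath sonication in ethanol, which often separates paired posts and may rescue your existing arrays.

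The catch with staying wet is that conventional stamping needs dry tips. You can adsorb fibronectin or fibrinogen from solution at about 50 µg/ml for an hour, although cells may then reach down the coated sides. If you need coating on the tips alone, exchange from absolute ethanol into a low surface tension fluid such as HFE-7100 and dry from that, testing one array first. Failing that, borrow an electron microscopy unit's dryer or use 4 µm posts, which are roughly three times stiffer.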